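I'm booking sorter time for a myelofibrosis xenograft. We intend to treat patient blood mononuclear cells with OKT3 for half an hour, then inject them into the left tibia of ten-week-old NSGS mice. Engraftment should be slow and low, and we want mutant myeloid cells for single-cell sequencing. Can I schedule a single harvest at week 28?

That date assumes that cells marked for destruction will be destroyed wherever you put them. They may fare better lodged in tissue than circulating, though this mechanism is conjecture. If patient T cells persist in the tibia, graft-versus-host disease could force scattered culls months early, before there is much to sequence.

With unsorted, weakly engrafting acute myeloid leukemia, OKT3 can control T cells intravenously yet fail in bone or humanized ossicles. Reports conflict, and extending this to myelofibrosis is a suspicion that needs checking.

Settle delivery before booking. If OKT3 is all you use, pilot intravenous injection. In leukemia it colonizes ossicles comparably without irradiation, but you must verify engraftment in your model. If the tibia is essential, physically deplete T cells. Either way, weigh regularly, stain blood monthly for human CD3, and keep week 28 provisional, with closer welfare checks once T cells reach 1%.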